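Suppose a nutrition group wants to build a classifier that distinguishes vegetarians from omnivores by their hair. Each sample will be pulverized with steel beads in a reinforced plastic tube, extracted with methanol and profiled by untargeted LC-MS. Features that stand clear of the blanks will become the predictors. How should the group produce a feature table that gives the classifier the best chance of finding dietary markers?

Methanol extracts of hair carry more contamination when they are made in the milling tube than when the powder is first moved elsewhere. With that higher background, the blank filter can delete real metabolites that overlap with contaminants, and a classifier cannot use a deleted marker. Therefore, mill the hair dry, tip the powder without beads into a clean, tared tube, and weigh it before adding methanol. Filter against blanks that have undergone milling and a mock transfer. Divide each remaining intensity by the transferred mass, which corrects for powder left behind, and train the classifier on those values.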